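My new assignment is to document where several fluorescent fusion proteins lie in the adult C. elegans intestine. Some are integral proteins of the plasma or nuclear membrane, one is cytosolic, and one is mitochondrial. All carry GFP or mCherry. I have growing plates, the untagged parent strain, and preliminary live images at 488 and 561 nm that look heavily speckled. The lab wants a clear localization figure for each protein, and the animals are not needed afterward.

Much of that speckling will be gut granule autofluorescence, which a longer camera exposure would only amplify. My instinct is to keep worms alive to protect the fluorophores, but brief heating to 95°C nearly abolishes this background at both wavelengths, and GFP and mCherry can survive it.

My most important decision is which strains to heat. The integral membrane reporters should generally keep their brightness and position. The cytosolic and mitochondrial ones would become dim or disorganized, so they stay live, as would any peripheral membrane or nuclear interior reporter.

For the suitable strains, I will start with this procedure.

1. I will rinse day-one adults in S medium and leave them in minimal liquid in a 1.7 ml polypropylene tube. I will leave out levamisole, which can cause elongated nuclei during fixation.
2. I will add about 1 ml of water preheated to 95°C, testing times from a few seconds to a minute to find the shortest that clears the granule signal.
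3. I will cool the tube promptly, let the worms settle, and return them to S medium.
4. I will mount them on a grooved 10% agar pad cut smaller than the coverslip and seal it with beeswax. Spares can keep for months at 4°C with sodium azide.
5. I will image fixed worms and live siblings in 3 mM levamisole on the same day, with identical acquisition and display settings, including untagged animals in both groups.

The evidence is only qualitative, so I need my own check. From mean intestinal intensities in untagged worms, I will calculate (fixed − background)/(live − background), which should be far below one. In tagged worms, I will compare granule-free regions for both brightness and pattern, since a bright reporter can still be displaced.

Heat rounds the lumen and appears to collapse the excretory canal, so those shapes must come from live images. Any apical-to-basolateral ratio will need matched optical sections and confirmation in live worms.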